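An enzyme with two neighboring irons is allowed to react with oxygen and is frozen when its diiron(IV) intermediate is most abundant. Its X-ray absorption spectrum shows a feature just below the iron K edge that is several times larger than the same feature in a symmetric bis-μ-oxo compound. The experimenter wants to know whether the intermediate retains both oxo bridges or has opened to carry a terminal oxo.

The procedure follows from what gives this transition its strength.

1. The pre-edge is a 1s-to-3d excitation. At a centrosymmetric iron, it is dipole forbidden and weak. Removing inversion symmetry mixes in 4p character and adds allowed intensity.

2. Short, covalent, unevenly arranged Fe–O bonds drive that mixing. A terminal oxo qualifies, but so do bridges pulled toward one iron. Matching a reference's spin state and coordination number does not control for this.

3. Distortion can therefore raise a closed core's calculated area into the open-core range, by roughly fourfold. The evidence for that size is narrow and does not show how common such cores are. Area alone establishes only that at least one iron is strongly noncentrosymmetric.

4. All three possibilities must then be modeled. Optimize symmetric closed, distorted closed, and open cores inside the protein, varying terminal protonation and hydrogen bonding because both affect intensity. Use these models to recalculate the ranges given here for your ligands and spin states.

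5. Two bridges hold the metals close together, so distance supplies the first deciding test. Compare each model with EXAFS, expecting Fe–Fe separations near 2.8–3.0 Å when closed and 3.2 Å or more when open.

6. Pulling the bridges toward one iron makes the metals electronically different, which supplies the second. Simulate Mössbauer spectra using both calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting, since calculated splittings are less reliable. One narrow doublet counts against a distorted closed core. Two do not prove it, because open cores can also have unlike irons.

7. Finally, calculate oscillator strengths f and energies E by TD-DFT. Compare the shape, the weighted energy Σ(fE)/Σf, and the area kΣf with experiment. Fit k and the energy shift to identically treated known complexes, allowing at least 10% error in area.

Assign a structure only when one candidate satisfies everything together. A matching area cannot substitute for steps 5 and 6.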